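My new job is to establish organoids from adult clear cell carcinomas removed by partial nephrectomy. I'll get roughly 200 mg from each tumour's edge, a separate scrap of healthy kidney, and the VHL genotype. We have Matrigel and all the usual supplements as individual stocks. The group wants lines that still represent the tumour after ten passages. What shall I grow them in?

Tissue from an edge will bring its neighbours along. When two populations are propagated together, it isn't enough that mine grows, because the other may grow faster. I need a difference in their requirements, and testing only one population can't reveal a difference. Otherwise I might optimise for plentiful organoids and spend half a year expanding healthy tubules.

Could the genotype give me a shortcut? It points to withholding EGF, since VHL-deficient cells make their own EGFR ligands. But that would cost me nearly every line, as these tumours generally still need it. The useful difference is an unexplained one: normal kidney benefits from A83-01 and R-spondin1, and the cancer can spare both.

I'll start without either, using Advanced DMEM/F12, B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190, plus 10 µM Y-27632 through dissociation and the first week. For the first few patients, both tissues will also go into rich medium and each single-factor dropout. At day fourteen I'll compare counts and shapes, pick the omissions that only the healthy cells mind, and check that the tumours tolerate them in combination over several passages.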